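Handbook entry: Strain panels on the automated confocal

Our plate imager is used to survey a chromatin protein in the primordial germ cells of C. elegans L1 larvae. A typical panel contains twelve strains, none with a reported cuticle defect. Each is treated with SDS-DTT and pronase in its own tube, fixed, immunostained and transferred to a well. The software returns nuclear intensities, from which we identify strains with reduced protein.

1. Stagger the digestions so that you can watch each one. Outwardly normal strains may need 7 minutes or 15–30. With one shared time, slow strains can exclude antibody and become false hits, while fast ones can disintegrate.
2. Match pellets at about 5 µL, since larger ones appear to digest faster.
3. After washing out the SDS-DTT, add 100 µL of 15 mg/mL pronase E in egg buffer at room temperature. Pass the larvae through a 25-gauge needle a few times each minute.
4. Examine 1–2 µL per tube every few minutes. **Stop each tube when fragments and dust-like single cells start increasing.** This step matters most, because automated imaging cannot recover signal where antibody never entered.
5. Quench with 900 µL L-15 containing fetal bovine serum, wash twice and fix. Log your times, as the range above reflects one laboratory's experience.
6. Flag unstained strains that were still intact at 30 minutes as technical failures.
7. Confirm somatic staining, then divide each germ nucleus's intensity by its nearest somatic neighbor's. This controls for local access, provided genotype leaves somatic signal unchanged.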